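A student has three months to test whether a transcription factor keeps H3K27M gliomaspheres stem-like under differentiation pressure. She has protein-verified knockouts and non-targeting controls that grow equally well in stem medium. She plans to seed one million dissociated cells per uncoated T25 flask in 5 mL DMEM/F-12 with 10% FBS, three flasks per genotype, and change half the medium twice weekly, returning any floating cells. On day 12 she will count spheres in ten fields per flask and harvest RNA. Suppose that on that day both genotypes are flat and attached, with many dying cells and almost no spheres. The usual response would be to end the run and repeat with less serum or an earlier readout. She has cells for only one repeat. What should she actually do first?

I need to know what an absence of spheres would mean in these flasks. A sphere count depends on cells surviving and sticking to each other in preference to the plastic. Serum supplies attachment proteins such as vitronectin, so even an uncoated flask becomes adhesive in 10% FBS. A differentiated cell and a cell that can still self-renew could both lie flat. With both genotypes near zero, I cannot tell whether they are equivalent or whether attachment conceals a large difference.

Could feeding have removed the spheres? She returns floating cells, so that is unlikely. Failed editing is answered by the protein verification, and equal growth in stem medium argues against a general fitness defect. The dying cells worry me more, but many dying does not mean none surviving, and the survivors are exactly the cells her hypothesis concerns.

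Would I notice those cells yet if they were rare? A few resistant cells scattered through a dying monolayer would score zero in ten fields, just as none would. They become countable only by multiplying, so today's result cannot distinguish absence from delay. A repeat with less serum or an earlier count would not resolve that. Replating in stem medium would ask whether cells recover once the pressure is lifted, whereas leaving them in place asks whether they withstand it.

I could not predict from these facts whether survivors would round up again on an adhesive surface, or when. It took experimental work to show that some H3K27M lines pass through two or three weeks of die-off and then produce new floating spheres in full serum. Losing a required factor can abolish that regrowth. The evidence covers few lines, so hers may behave differently.

Her first move should be to postpone the harvest, keep all six flasks in 10% serum on the same feeding schedule, and count spheres at days 28 to 35, with the repeat held in reserve. Spheres and adherent cells should be sampled separately for RNA so that pooling cannot hide a difference. If the controls never regrow spheres, she should treat this readout as uninformative about the factor.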